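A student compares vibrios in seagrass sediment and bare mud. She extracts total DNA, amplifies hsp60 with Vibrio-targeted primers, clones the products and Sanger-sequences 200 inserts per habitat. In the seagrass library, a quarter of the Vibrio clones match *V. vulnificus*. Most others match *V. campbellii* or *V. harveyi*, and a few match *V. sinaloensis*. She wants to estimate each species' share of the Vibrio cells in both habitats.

The inserts were cloned after a PCR on mixed DNA, so clone counts inherit the same amplification bias as high-throughput reads.

**Question 1. Is a quarter of the seagrass Vibrio community likely to be *V. vulnificus*?**

Probably not. This species and *V. cholerae* tend to be overrepresented among hsp60 products, by around twofold at such a share and by less when efficiently amplified species dominate. Both have a copy of the gene on each chromosome, and primer affinity may add to the effect. Halving her count would not calibrate it, however, because other species also differ. *V. sinaloensis*, for example, may be several times commoner than its clones suggest.

**Question 2. How should she get from clones to cells?**

1. Assemble genome-derived references trimmed to the amplicon, with both copies labeled.
2. Discard off-target inserts, which may be the majority. Begin by requiring 90% identity to a Vibrio reference, since looser cutoffs can admit *Photobacterium*.
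3. Assign the remaining inserts and combine both copies under their species.
4. Carry even and uneven mixtures of counted cells of the main species through extraction, PCR, cloning and sequencing.
5. Use the even mixture to find each efficiency, e = clone share / cell share.
6. Turn sediment clone shares r into cell shares with p_i = (r_i/e_i) / Σ(r_j/e_j). For species missing from the mixture, vary e and report the resulting interval.

**Question 3. How far can she trust the answer?**

She should correct the uneven mixtures and use their departures from the known composition to judge uncertainty. Picking more clones reduces sampling noise but cannot expose a shared bias. She should also measure total Vibrio by qPCR, since sediment with few vibrios gives few usable inserts. The expected pattern comes from one laboratory's conditions, with its causes unresolved. Different primers, strains, cycling or neighboring species could alter or reverse it, so her own controls take precedence.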